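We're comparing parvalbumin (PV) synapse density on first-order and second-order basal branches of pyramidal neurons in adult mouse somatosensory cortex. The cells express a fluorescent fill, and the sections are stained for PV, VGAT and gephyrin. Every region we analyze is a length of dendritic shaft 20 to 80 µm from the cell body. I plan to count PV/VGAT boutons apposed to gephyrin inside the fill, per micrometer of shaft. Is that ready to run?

All of your regions are dendritic, so gephyrin is a reasonable marker. It distorts comparisons between soma and dendrites, because somatic PV synapses much more often lack detectable gephyrin, but no somatic count enters your result. Go ahead with the existing stain. Score apposition in 3D, apply the same background-based thresholds to both branch orders, and shift the gephyrin channel to estimate chance pairings. Divide by shaft length and compare branch orders within cells, accounting for animal. Mention that absolute densities will run modestly low, by something like a tenth.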